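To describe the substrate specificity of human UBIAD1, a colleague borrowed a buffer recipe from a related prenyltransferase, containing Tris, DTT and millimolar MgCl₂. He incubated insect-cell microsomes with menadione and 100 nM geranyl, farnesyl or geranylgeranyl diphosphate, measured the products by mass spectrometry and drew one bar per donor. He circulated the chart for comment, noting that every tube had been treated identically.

Identical treatment does not make this comparison neutral. In these microsomes, magnesium additions up to 30 mM favour the geranyl and farnesyl reactions, while geranylgeranyl works best with none. His chart therefore probably leans toward short donors. He should repeat each at 0, 0.1, 1, 10 and 30 mM MgCl₂, choose the level donor by donor, and plot the best rates beside the common-buffer rates with magnesium stated. The pattern is not consistent across laboratories, so he needs to verify it, along with the pH optimum, in each preparation he uses.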